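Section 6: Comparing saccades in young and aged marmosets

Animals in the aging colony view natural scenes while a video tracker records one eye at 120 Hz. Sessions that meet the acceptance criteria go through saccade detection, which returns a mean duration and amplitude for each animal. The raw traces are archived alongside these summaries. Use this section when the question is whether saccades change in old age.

A quick comparison of means can blame aging for saccades that the tracker cut short. Each movement occupies very few frames, so unequal dropout can distort the contrast even when most accepted sessions are more than 99% valid.

1. Calculate each animal's percent invalid samples over the analyzed period, task by task. Acceptance alone does not make sessions equivalent.
2. Compare loss between age groups by rank-sum test, and plot outcomes against it. The ranges must overlap for adjustment to work.
3. Fit `outcome ~ age_group + sex`, then add `percent_invalid` as a continuous term. This step matters most. Keep the term even when age explains the loss, as with drooping eyelids, because a hidden pupil produces measurement error.
4. Report both age effects and the loss slope with confidence intervals, since a smaller effect and a less precise one mean different things.
5. If a few animals dominate the slope, refit using `log(1 + percent_invalid)` to limit their influence.
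6. Describe an effect that fails adjustment as inseparable from recording quality. Do not declare it false, because loss may also follow real decline.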